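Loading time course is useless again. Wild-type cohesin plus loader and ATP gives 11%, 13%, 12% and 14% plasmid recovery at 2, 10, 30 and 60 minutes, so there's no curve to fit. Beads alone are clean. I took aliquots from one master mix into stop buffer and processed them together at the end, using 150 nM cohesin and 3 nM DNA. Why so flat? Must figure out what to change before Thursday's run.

Most likely the reaction has already plateaued by two minutes, and 11 to 14% is just scatter. With a 50-fold excess of cohesin over plasmid, that could easily happen. Recovery also only registers the first ring on each plasmid, so further loading is invisible. I need earlier points and a slower reaction.

The next possibility is that my stop buffer doesn't stop loading. All the aliquots waited until the end, so they could have reached the same endpoint there. Otherwise, the beads may be saturated, capping recovery, or I may be measuring rapid, nontopological binding. Clean beads alone don't exclude DNA sticking to cohesin or loader.

Before Thursday, I'll run one small test against a normal ten-minute reaction. For a true zero, I'll put the proteins into stop buffer before adding DNA and ATP, then hold it for an hour. If that gives about 12% while a no-ATP reaction is low, the stop is failing, and I'll switch to at least ten volumes of ice-cold buffer with 500 mM NaCl and 20 mM EDTA. If no-ATP is also high, I'll wash at 750 mM NaCl and check that linearizing the plasmid releases it. One more tube gets double the beads. Higher recovery there means capture is limiting, which a blot for unbound cohesin would confirm.

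If those controls pass, Thursday's run will compare 150 and 30 nM cohesin, keeping the loader ratio, final salt and 3 nM DNA constant. I'll prewarm the mix, start with ATP, and sample at 0, 15 and 30 seconds, then 1, 2, 5, 10 and 30 minutes, into tubes already holding stop buffer. Input standards on the same gel should go down to 0.5% so that the early points are measurable.

I want at least three points below the plateau for an exponential fit. If it's still too fast, I'll drop to about 20°C. If less cohesin only shrinks the signal, I'll keep 150 nM and rely on cooling.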